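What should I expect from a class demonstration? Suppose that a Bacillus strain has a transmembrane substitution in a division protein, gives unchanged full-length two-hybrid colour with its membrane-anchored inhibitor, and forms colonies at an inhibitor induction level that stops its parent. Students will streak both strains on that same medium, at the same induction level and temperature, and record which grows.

Your description recalls a case in which an indirect binding signal gives false reassurance. Substitutions in a target's helix can eliminate septal recruitment while full-length two-hybrid colour stays the same, for reasons still unknown. This causes trouble when someone uses the colour to explain resistance, and proposes a hyperactive or tolerant target.

Your mutant may well have lost recruitment. But the students are recording only growth, under the very conditions that define its resistance. A cell that fails to recruit the inhibitor and one that withstands it would both make colonies, so the uncertainty cannot change their result.

Expect colonies from the mutant and little or no growth from the parent. Run the demonstration as planned, and have the students record the mutant as resistant.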